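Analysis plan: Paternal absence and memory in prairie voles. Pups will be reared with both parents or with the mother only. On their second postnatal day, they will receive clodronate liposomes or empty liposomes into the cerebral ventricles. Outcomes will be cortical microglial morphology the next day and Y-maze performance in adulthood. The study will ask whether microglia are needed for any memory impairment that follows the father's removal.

Both family conditions will also include saline-injected and uninjected pups, because empty liposomes decrease the amoeboid percentage of microglia in newborn rats. Whether voles respond likewise, or behavior is affected, remains to be determined. We will check the vehicle by comparing unbranched percentages after saline and empty liposomes at 24 hours.

The behavioral model will be powered for the interaction of rearing with treatment and will account for litter. A clearly greater deficit with empty liposomes than saline will prompt liposome-free depletion. We will ascribe impairment solely to paternal absence only if uninjected voles share it.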